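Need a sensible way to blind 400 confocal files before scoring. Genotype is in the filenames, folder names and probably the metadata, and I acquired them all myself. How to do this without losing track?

Have a script make randomly named, metadata-free copies, and let a colleague hold the key.

1. Back up the originals and leave them untouched. Write down your scoring and exclusion rules now.
2. Use Python or a Fiji macro to list all files, shuffle them and assign random, unique codes. Save a CSV linking each code to its original path and series number, if files contain several images.
3. Read the images through Bio-Formats and write the pixels into fresh TIFFs in one folder, preserving bit depth, channels and scale. Renaming alone leaves titles and slice labels behind.
4. Write the copies in shuffled order, so that timestamps don't reveal the groups. Add about 40 duplicates under new codes to measure your consistency.
5. Have your colleague check the file count, match ten copies to their originals and inspect Show Info for leaks. They should keep the key in two places.
6. Score in code order with fixed display settings, using a sheet containing only codes and scores.
7. Lock the scores, merge with the key by code, remove the duplicates and summarize by animal.

Test the whole process on five files first. Since you may recognize memorable fields, wait a week or two if possible and have someone else score a subset. If nobody can hold the key, store it unopened outside your working folder.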